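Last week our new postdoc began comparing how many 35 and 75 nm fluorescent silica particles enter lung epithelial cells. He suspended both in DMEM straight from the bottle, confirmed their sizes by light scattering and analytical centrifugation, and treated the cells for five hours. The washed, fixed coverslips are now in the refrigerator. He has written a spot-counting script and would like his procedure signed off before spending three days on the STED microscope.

I would hold the booking until he has repeated the exposure with serum. His sizing describes particles floating in liquid. On cell surfaces, the same serum-free silica can collect into clusters micrometres across that survive washing. Such clusters drive avalanche photodiodes into saturation and lack the intensity minima his script needs. Excitation low enough to accommodate them leaves single particles invisible, so he could finish with no counts at all. A quick look at one stored coverslip will show whether this has happened.

For the repeat, he should dilute the aqueous stocks on the day into DMEM plus 10% fetal bovine serum. Particle numbers should match according to N = C/(ρπd³/6), where C is mass per volume, ρ is about 1.8 g/cm³ and d comes from electron microscopy. About 3.6 µg/mL of the smaller particles and 36 µg/mL of the larger will each supply 9 × 10¹⁰ per mL. He should replace the medium in a 12-well plate with 1 mL per well, allow 5 hours at 37 °C with the usual CO₂, rinse twice and fix.

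My approval would rest on pilot images of those cells, because this recipe has been checked in few conditions and serum proteins interfere with light scattering from small particles. Both sizes should give separate spots without bulky surface clusters. Failing that, he should reduce the dose. A lactate dehydrogenase release assay should confirm that membranes remain intact.

He can then take whole-cell stacks with roughly 30 nm pixels and 130 nm steps, deconvolve them, and apply Otsu thresholds followed by watershed. Only objects fully inside the filled outline of the stained membrane should count.

His report should specify uptake in serum and distinguish objects from particles, especially at 35 nm. A cluster of width w holds roughly w/d particles as a chain, 0.91(w/d)² as a sheet or 0.74(w/d)³ as a sphere. He should give that whole range and note that blur and bleaching limit its accuracy.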